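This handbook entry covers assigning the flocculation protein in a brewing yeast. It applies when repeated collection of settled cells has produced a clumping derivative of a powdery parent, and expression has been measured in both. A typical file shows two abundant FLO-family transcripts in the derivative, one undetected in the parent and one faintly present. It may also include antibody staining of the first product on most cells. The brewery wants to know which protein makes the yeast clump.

1. Retain every abundant, enriched candidate, including those faintly expressed in the parent. Settling collects whole cells with everything on their walls. A passenger can therefore be unique to the derivative and coat nearly every cell, while the true adhesin is present in the parent at too low a level to cause clumping.

2. Rank candidates by domain annotation without dropping any. A mannose-binding domain is encouraging, but it does not establish activity.

3. Make every candidate's N-terminal adhesion domain in the first round, plus a separate region as a comparator and second immunogen. This matters most, because testing candidates one after another can waste months of antibody production.

4. Measure binding to parent cells by flow cytometry in calcium-containing buffer, with known binding and non-binding proteins. Try 100 µg/ml for an hour on ice, then optimize for yeast. Binding shows an activity that staining cannot.

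5. Raise antibodies against each adhesion domain and titrate them against flocculation beside an irrelevant antibody. Use Fab fragments, because intact IgG can itself clump yeast.

6. Stain dispersed cells of both strains with every antibody. If fractions p and q stain, at least p + q − 1 react with both. Related proteins may cross-react, so check with the second-region antibodies, cross-adsorption and two-color staining before concluding that cells carry both.

7. Assign the adhesin when surface staining, binding and inhibition agree. Failure in both functional tests suggests a passenger. Failed inhibition alone is inconclusive, since an antibody can miss the binding site. Both candidates may also contribute.

8. If nothing binds, check folding and test other regions, because a misfolded protein gives a false negative. If clumping survives a protease treatment that removes the candidates, look for another mechanism.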